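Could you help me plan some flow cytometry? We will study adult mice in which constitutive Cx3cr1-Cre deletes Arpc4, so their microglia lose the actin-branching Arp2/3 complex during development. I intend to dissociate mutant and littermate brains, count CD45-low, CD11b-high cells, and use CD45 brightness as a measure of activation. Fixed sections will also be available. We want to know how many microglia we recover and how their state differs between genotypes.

A flow count of microglia comes from drawing a boundary around cells with the expected surface staining, so it depends on the cells keeping that staining. In adults of your genotype, microglia become reactive but remain CD45-low, and they divide into CD11b-high and markedly CD11b-low populations. Your gate would omit the second population, and CD45 would make reactive cells look quiet.

1. Stain a few mutants and littermates in one session, including animals carrying Cre alone.
2. Select live, single CD45-positive cells, then remove those positive for CD3, CD19, Ly6C or Ly6G to exclude T cells, B cells, monocytes and neutrophils. Do not demand P2RY12 or TMEM119, because these microglial markers also fall.
3. Display the entire CD11b range. This is the step that matters most. To place background, first try a tube with every antibody except anti-CD11b.
4. Compare CD45 between genotypes. A small increase remains possible, and if you see a rise, widen the gate and check the cells' identity.
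5. If a CD11b-low population appears only in mutants, report both populations' shares and marker intensities for each mouse. If it is absent and your original gate contains the mutant cells, keep that gate.
6. In sections of both genotypes, validate the microglial marker IBA1 against nuclear PU.1, then score CD11b within IBA1-positive cells. Most lack detectable CD11b in these mutants, though the proportion need not match flow. Should IBA1 fail, first try PU.1-positive cells within the brain tissue proper.

The scientist wrote back, "Why does CD11b drop, and would the explanation change any of this?"

The expert replied, "The deletion causes the pattern, but the route is unsettled. Reduced TGF-β signaling is one candidate. The dim cells could also be macrophages from blood or brain borders instead of altered microglia. In either case you need to capture them to study them, so use the broad gate."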